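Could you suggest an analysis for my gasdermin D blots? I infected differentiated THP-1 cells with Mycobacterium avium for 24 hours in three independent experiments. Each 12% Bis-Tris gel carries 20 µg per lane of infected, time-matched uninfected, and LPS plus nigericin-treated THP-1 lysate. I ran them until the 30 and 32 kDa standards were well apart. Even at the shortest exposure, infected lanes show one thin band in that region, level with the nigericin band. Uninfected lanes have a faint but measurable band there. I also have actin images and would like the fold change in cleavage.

You can use standard densitometry on the images you already have. Extra care is needed when mycobacteria-infected THP-1 cells give two bands around 30–32 kDa, or a thick band that might hide two, because size and antibodies cannot tell you which matches the pore-forming fragment. Your gels resolve that region and show a single band aligned with the LPS plus nigericin product. There is no second band to inflate the measurement, so proceed as follows.

1. Choose an exposure for each blot in which the infected band is unsaturated and the uninfected band remains above background. Make sure actin is also within the linear range, and work from the original image files.

2. Place a box of the same size around the fragment in every lane. Subtract the background from a clear area nearby, and then measure actin in the same way.

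3. Divide each fragment value by the actin value from its own lane to correct for loading.

4. Calculate fold change as (fragment/actin in infected cells) divided by (fragment/actin in matched uninfected cells). Keep each comparison within one membrane. Your uninfected bands are measurable, so this ratio is usable, although faint denominators will add some scatter.

5. Plot all three fold changes with their geometric mean. Treat each independent infection as one replicate, and use log-transformed ratios for any statistical test.

6. Show a representative blot that includes the nigericin lane, the size markers and actin, so readers can see the alignment for themselves.

In the legend, describe the result as the fold change in cleaved gasdermin D at 24 hours, and state that the fragment co-migrated with the positive control. Whether the cells die through gasdermin D is a separate question that would require a death assay with knockout or inhibition. For the cleavage measurement you want, your present data are sufficient.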